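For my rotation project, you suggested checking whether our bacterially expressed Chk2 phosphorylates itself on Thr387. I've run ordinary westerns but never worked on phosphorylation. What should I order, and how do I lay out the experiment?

Plan to dephosphorylate the Chk2, add ATP and watch the Thr387 signal return by western, because Chk2 usually comes out of E. coli already phosphorylated.

Order a phospho-Chk2 Thr387 antibody, a total Chk2 or tag antibody, lambda phosphatase, ATP, sodium orthovanadate, sodium fluoride and BSA. You'll also need primers for kinase-dead D347A and for T387A, unless we have those constructs.

1. Purify all three proteins alike, saving some untreated.
2. Treat with lambda phosphatase and 1 mM MnCl2 for 30 to 60 minutes at 30 °C. Repurify to remove it, then add 1 mM vanadate and 10 mM fluoride.
3. Incubate about 2 µM Chk2 at 30 °C in 50 mM HEPES pH 7.5, 100 mM NaCl, 10 mM MgCl2, 1 mM DTT and 1 mM ATP.
4. Stop aliquots in SDS buffer at 0, 5, 15, 30 and 60 minutes. The mutants and a no-ATP control need only the first and last points.
5. Load about 50 ng per lane on duplicate phospho and total blots, including untreated protein. Block with 5% BSA in TBST, since milk contains phosphoproteins.

A signal that rises with ATP in wild type but not D347A shows autophosphorylation. If T387A also gives signal, the antibody isn't site-specific. A blank T387A supports specificity only if that mutant still autophosphorylates elsewhere, since it may simply be inactive. Look on the total blot for an upward shift that phosphatase removes. If either control leaves doubt, confirm Thr387 by tandem mass spectrometry.

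If time zero is strong, extend the phosphatase treatment. If nothing returns, try more concentrated Chk2, since activation depends on dimerisation.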